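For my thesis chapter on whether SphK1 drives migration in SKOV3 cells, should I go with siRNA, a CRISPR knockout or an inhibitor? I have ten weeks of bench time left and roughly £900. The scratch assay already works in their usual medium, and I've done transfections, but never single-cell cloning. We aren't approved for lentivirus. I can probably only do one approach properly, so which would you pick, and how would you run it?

I'd pick siRNA. Learning to isolate and validate CRISPR clones could consume all ten weeks, and an inhibitor alone is weaker evidence.

- Buy two independent siRNAs, a non-targeting control and a knockdown-validated SphK1 antibody.
- Spend two weeks optimising reverse transfection at 10 to 20 nM, aiming for at least 70% protein loss.
- Scratch confluent monolayers at 48 hours and image the same positions at 0, 8 and 16 hours. Use 0.5 to 1% serum if a pilot shows adequate closure, since serum supplies S1P and drives proliferation.
- Run three or four independent experiments with parallel blots and cell counts, and measure gaps blind.

If money remains, PF-543 at 100 to 300 nM is a cheap cross-check of catalytic dependence, and your fallback if knockdown fails.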